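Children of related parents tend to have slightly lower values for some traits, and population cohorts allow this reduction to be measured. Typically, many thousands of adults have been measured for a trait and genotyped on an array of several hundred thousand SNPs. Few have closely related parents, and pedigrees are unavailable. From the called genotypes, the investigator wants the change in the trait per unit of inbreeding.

Use F_ROH: sum each person's autosomal runs of homozygosity longer than 1.5 Mb and divide by 3,000 Mb. Regress the trait on this, age, sex and at least ten principal components.

The responsible recessive variants appear mostly rare, and long runs make them homozygous. The frequency-based F_UNI also counts chance homozygosity at common SNPs. This measurement error shrinks its slope to about var(F_ROH)/var(F_UNI) of the F_ROH slope, most severely in outbred cohorts. Evidence is mixed, so fit both together and check that F_ROH carries most of the effect.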